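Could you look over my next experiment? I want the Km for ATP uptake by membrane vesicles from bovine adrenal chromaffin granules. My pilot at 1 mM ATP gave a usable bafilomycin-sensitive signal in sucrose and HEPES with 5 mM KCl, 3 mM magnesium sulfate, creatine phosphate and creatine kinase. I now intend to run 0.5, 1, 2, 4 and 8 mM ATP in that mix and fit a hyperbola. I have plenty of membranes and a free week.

Spend that week varying chloride and ATP together. Optimal chloride increases from about 5 mM at 1 mM ATP to perhaps 10 to 20 mM at 4 to 8 mM. Your upper points would therefore be underactivated, which can pass for saturation.

1. Replace magnesium sulfate with magnesium acetate, since that much sulfate costs about half your uptake. Use 5 mM at 1 mM ATP, and track free magnesium as ATP rises, because its part in the shift is unresolved. Keep your regenerating system, and avoid phosphate and phosphoenolpyruvate, which also inhibit.

2. At every ATP level, run 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, balanced with gluconate, and subtract matched bafilomycin blanks.

3. Find each maximum and fit optimal chloride = a + b × [ATP], staying within your tested range.

4. Record oxonol V alongside. Expect most of the potential to remain where high chloride eliminates transport, so lost voltage will not explain that decline.

5. Report peak uptake at each ATP level, and label any Km from a fixed-chloride series as valid only at that chloride concentration.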